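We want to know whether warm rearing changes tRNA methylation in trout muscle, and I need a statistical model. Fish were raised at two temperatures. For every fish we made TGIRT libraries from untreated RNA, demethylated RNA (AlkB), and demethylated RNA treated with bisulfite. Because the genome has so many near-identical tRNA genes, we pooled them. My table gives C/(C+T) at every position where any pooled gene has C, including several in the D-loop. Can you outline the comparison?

The table needs checking first, because a change in which genes are expressed can imitate a change in methylation. Where some pooled genes encode U, their transcripts can contribute C reads. TGIRT frequently misreads a modified uridine, probably acp3U, at 20, 20a or 20b, and AlkB does not remove it.

For each fish, retention R ≈ f·m + (1−f)·e. Here f is the C-encoding share of transcripts, m is their unconverted fraction, and e is the U-to-C read rate. As an illustration, if m is zero and e is 0.4, a fall in f from 0.75 to 0.25 raises R from 10% to 30%. Using R/f would exaggerate that false temperature effect.

1. Mark every row where expressed genes disagree between C and T.
2. Identify the source gene of each read from other variable positions, never the one being tested. Calculate f for each fish from its demethylated library without bisulfite.
3. In that same library, measure e among U-encoding reads. Do this for both temperatures, since uridine modification might also change. For inseparable genes, clusters with only U at that position show whether the misreading occurs.
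4. Consult the untreated library. A mismatch at U that AlkB leaves intact fits acp3U, whereas one at C that AlkB erases fits m3C.
5. Admit a marked row only if independently identified C-gene reads retain C, or R is clearly above (1−f)·e. Prefer counts from those reads. Failing that, use m ≈ [R − (1−f)·e]/f, which becomes unreliable when f is small.
6. Favour established positions (34, 38, 48–50 and 72), and investigate stretches of retained C in other stem positions and 5′ signals that trimming could create.
7. Fit a beta-binomial model to the accepted counts, with fish as the replicate and correction for multiple testing. Analyse model-derived m values separately, carrying their uncertainty.

List rejected D-loop rows as probable uridine miscalls. Only an independent chemical analysis could confirm acp3U.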